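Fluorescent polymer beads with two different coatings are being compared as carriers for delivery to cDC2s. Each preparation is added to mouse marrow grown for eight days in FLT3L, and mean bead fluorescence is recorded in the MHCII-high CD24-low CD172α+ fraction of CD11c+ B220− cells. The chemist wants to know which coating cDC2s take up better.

Ranking by the whole gate's mean fails because about half its cells can be DC precursors, which engulf beads avidly yet prime poorly. With precursor fraction f, precursor mean P and cDC2 mean D, the arithmetic mean is fP + (1 − f)D. When P greatly exceeds D, the ranking largely follows P. You must therefore measure D directly. Stain cold, set aside the CD115+ CX3CR1+ precursors, and compare coatings in CD115− CX3CR1− cells, using CD83 to distinguish mature from immature cDC2s. Measure f for each coating too.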